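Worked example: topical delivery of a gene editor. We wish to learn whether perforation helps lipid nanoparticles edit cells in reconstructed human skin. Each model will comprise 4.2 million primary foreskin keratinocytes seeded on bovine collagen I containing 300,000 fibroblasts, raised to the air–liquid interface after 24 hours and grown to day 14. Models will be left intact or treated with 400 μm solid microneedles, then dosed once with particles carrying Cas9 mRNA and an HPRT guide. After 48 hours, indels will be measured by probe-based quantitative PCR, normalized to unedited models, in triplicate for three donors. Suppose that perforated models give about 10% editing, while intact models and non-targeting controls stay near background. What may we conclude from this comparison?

My first question is whether the reconstructed barrier is realistic enough for this comparison. About two weeks at the air–liquid interface should produce a stratified, cornified epidermis, but such models are generally more permeable than native skin and lack follicles. To spoil the test, the barrier would have to be so leaky that particles entered freely without needles. Intact models stay near background, so that hasn't happened. Differences in uptake could change the percentage in real skin, but both arms use the same tissue, and the question concerns reconstructed skin.

I also wonder whether wounding could imitate editing. The assay detects loss of a probe-binding sequence, and killing cells along needle tracks removes target and reference DNA together. It would not selectively alter a tenth of the HPRT copies, and the flat non-targeting controls support a guide-dependent change. The result also makes physical sense, since 400 μm needles can cross an epidermis roughly 100 μm thick and expose living cells to particles otherwise held at the surface.

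I conclude that perforation enables these particles to edit cells in this model, giving about 10% indels in the sampled DNA after one dose, whereas application to the intact surface gives no clear editing. That figure is a tissue average, probably with higher editing near the channels. It doesn't identify which cell types were edited or predict the percentage in a person's skin.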